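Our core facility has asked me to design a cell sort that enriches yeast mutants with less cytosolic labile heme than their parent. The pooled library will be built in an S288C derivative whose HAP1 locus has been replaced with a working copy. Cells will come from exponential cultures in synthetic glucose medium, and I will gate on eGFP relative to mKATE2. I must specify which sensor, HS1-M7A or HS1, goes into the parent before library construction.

My gate needs a gap between the parent and an empty sensor. I can't assume M7A provides one, because its customary 20-60% occupancy depends on the HAP1 defect that this parent has lost. It may well be below 10% in perfectly heme-sufficient cells, and then I would be sorting mostly noise. It could also be 40%, so I will test both sensors on the sorter.

Each gets an empty control, grown 14-16 hours with 500 μM succinylacetone, and a full control, washed after 30 minutes at 30 °C with 100 μg/ml digitonin, 1 mM ascorbate and 50 μM hemin. The parent's occupancy is (R − R_empty)/(R_full − R_empty), with R the green-to-red ratio. I want two days' readings.

Should both appear empty, I will check the controls and total heme. Should M7A clear both limits beyond replicate noise, I will specify it. If it lies on the floor with HS1 well loaded, HS1 is my first candidate, though still unproven. I will specify HS1 once lower succinylacetone doses visibly move its population toward the empty control.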